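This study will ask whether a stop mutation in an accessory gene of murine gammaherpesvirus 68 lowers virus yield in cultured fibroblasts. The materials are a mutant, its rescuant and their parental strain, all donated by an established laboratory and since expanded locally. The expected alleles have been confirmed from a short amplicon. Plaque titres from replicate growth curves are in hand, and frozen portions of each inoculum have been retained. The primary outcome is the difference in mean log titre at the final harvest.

Attribution of the primary outcome will depend on whole-genome sequencing of the three retained inocula. Correct amplicons do not demonstrate a common background, since even a reputable pair may be separated by a dozen or more protein-altering mutations whose effects recur in every replicate. The prevalence of such mismatches is uncertain, so this pair will be tested directly.

Reads will be mapped to a single reference and screened for substitutions, indels, large deletions and foreign DNA. Unresolved repeats will be declared. Each variant will be tabulated with its coding consequence and its frequency, defined as supporting reads over total reads at that position.

The pair will count as matched if only the stop mutation distinguishes its members. A matching parent may substitute for the rescuant. Any yield difference will then be assigned to the edit, with overlapping genes considered.

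If neither control matches, the attribution will be treated as weakened but not refuted, and the pair will be reconstructed from one clone, resequenced and reassayed. Interim reports will give the measured difference and state that background mutations have not been ruled out.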